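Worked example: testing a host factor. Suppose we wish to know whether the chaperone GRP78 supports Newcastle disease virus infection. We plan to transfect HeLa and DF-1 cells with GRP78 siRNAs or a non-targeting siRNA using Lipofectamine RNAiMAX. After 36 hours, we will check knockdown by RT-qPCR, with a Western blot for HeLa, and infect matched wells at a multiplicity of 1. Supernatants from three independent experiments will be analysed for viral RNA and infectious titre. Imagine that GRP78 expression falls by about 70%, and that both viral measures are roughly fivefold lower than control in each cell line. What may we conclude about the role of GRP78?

Let's imagine that our conclusion proved wrong despite good knockdown. What would the controls have missed? The main candidate is cell health. GRP78 restrains the unfolded protein response, so depleting it can slow translation, reduce growth or kill cells, and non-targeting siRNA wouldn't reproduce that.

For cell loss alone to explain fivefold less virus, we would need roughly 80% fewer productive cells. That is unlikely from a partial knockdown of an abundant, long-lived protein over this interval, and it would be conspicuous in the wells. Milder stress could contribute, so we should measure cell number and viability at infection and harvest.

We might also suspect off-target silencing, but the same accidental effect in both human and chicken cells is unlikely. The missing DF-1 blot leaves the extent of protein depletion there uncertain, although the matching phenotype is reassuring.

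We can therefore conclude that GRP78 supports efficient Newcastle disease virus production in both lines. Because RNA and titre fall together, the result suggests that fewer particles are released, with no obvious loss of infectivity per particle. It doesn't tell us whether GRP78 acts at entry, in glycoprotein folding or through general ER function, nor does it establish direct binding or an absolute requirement.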